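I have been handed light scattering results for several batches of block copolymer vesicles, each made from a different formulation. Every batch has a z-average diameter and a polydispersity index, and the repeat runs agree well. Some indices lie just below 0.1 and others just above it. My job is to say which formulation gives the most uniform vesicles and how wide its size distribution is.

I cannot name a winner yet. The index is intensity-weighted, responds to stray aggregates and barely registers small spheres. A batch below 0.1 can therefore be broad, similar batches can rank backwards, and the square root is an unreliable width. Agreeing repeats show only precision. I will check every batch by transmission electron microscopy for mixed morphologies, then fit a vesicle model to small-angle X-ray scattering data and rank by radius standard deviation over mean radius. Around 15% is relatively narrow, and around 30% is broad. Meanwhile, I will report the readings with uniformity marked as unestablished.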